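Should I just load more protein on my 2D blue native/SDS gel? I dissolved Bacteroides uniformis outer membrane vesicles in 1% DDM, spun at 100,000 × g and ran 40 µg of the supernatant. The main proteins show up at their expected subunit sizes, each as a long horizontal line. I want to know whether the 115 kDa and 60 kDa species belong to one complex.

Loading more will probably just darken those lines. They indicate smearing in the native dimension, perhaps from dissolved vesicle lipid that your spin left behind, and they could be masking a complex.

Try adding 900 µl of chilled native sample buffer with 0.5% DDM to 100 µl of dye-free extract. Concentrate it to 100 µl on a 100 kDa ultrafilter, since smaller cutoffs trap DDM micelles. Then add dye and run 40 µg again beside untreated material, as this fix has not been widely tested. Look for two compact, vertically aligned spots.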